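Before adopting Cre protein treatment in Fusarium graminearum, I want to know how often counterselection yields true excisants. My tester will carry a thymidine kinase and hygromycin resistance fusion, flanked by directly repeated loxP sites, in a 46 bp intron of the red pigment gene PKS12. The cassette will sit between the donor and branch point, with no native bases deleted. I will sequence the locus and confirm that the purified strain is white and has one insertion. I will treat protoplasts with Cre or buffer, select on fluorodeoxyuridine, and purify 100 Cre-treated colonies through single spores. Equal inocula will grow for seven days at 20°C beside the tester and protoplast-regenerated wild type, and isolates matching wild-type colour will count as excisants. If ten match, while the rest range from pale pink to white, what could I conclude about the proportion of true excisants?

A red isolate is good evidence that the cassette has gone. The tester is purified, white and carries one insertion, so contaminating wild type is unlikely, and single-spore purification removes mixtures of nuclei. Mutations that disable thymidine kinase would survive selection, but should leave the pigment gene interrupted. I would accept the ten as very probably excisants.

Must every excisant be fully red? Cre leaves one 34 bp loxP site behind, so the intron grows from 46 to at least 80 bp. That length is possible for a fungal intron, but all the extra sequence lies between the donor and branch point, where it may roughly double a short spacing. The site's 13 bp inverted repeats can also form a hairpin. Keeping every native base therefore does not guarantee normal splicing, and retaining the intron would probably ruin the protein. Results differ between labs on whether such a scar impairs gene function.

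My colour standard has no such scar. Regenerated wild type controls for protoplasting, and equal inocula and a shared incubation reduce growth differences, but none of these shows what a correct excisant looks like. If splicing is only partly restored, excisants could centre on pink, with culture variation carrying a few up to wild-type colour. Identical scars would not themselves explain the whole range, yet pigment output is sensitive enough to physiology that I cannot assign genotypes along it.

The pink isolates are particularly hard to dismiss. They make pigment that the tester does not, which a simple kinase mutation would not readily explain. Counting them as failures could make a method that usually works appear to succeed one time in ten. The buffer plates will indicate how common spontaneous resistance is, but cannot classify individual colonies.

I would conclude that about ten percent is a lower bound, itself subject to sampling error of roughly 5 to 18 percent, and that the true proportion could be far higher. Before judging the method, I would run PCR across the locus in all 100 isolates and sequence representative short products from each colour class.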